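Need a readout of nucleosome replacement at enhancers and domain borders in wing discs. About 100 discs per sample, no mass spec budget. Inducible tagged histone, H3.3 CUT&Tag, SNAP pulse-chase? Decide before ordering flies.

I'll order an inducible tagged H3.3 line, since incorporation over time measures replacement. Steady-state H3.3 CUT&Tag is only a proxy, and SNAP is better suited to imaging.

I'll use UAS-driven tagged H3.3 with a wing driver and tub-Gal80ts, shift from 18°C to 29°C, and pilot 0, 4, 8, 12 and 24 hours by immunostaining. Then I'll profile the two earliest detectable times plus an uninduced control, staged alike and in triplicate. About 10 to 20 discs per reaction leaves plenty for total H3.

For the readout I'll use anti-tag CUT&RUN, because Tn5 favors open enhancers and borders. Gal80ts releases slowly, so I'll get relative rankings rather than half-lives, and I'll compare sites with flanking chromatin to allow for replication. If induction disappoints, H3.3 over total H3 is my fallback, reported only as enrichment. At dCTCF-bound H3K27me3 borders in cultured fly cells, H3.3 can peak where turnover is locally lower. Discs may differ, so I'll analyze those borders separately and judge them by early incorporation.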